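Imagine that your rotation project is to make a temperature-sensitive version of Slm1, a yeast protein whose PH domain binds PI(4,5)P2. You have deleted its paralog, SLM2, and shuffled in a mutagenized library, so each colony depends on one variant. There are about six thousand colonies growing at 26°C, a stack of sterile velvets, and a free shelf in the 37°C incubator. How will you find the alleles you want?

Before you touch those velvets, find a shelf at 35°C too. Print every master to 26, 35, and 37°C, wait two days, and keep whatever grows cool but fails on either warm copy.

Why bother? You probably assume that anything dead at 35 must be dead at 37. But heat also raises PI(4,5)P2, and extra lipid may prop up a damaged binding pocket. Whatever the mechanism, some pocket mutants fail at 35 and grow quite well two degrees higher. On your original pair of plates, they would look healthy and go in the bin. That is why the extra temperature has to be there from the start.

Next, spot your picks beside wild type at 26, 30, 35, and 37°C, with a thermometer on each shelf. Confirm any rebound, and use each allele where it grows worst.

Will Slm1 do this? I don't know. The behavior is known from only a few alleles of another protein, so keep both warm plates and let your colonies tell you.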